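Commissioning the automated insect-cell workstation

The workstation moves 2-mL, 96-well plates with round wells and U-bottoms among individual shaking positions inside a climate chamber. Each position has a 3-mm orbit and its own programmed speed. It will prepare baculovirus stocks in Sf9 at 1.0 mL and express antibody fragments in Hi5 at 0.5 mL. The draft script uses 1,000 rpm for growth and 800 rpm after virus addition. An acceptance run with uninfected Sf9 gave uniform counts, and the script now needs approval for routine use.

A cell's settling rate rises with the square of its diameter, so uniform counts from small, healthy Sf9 cannot certify a speed for larger cells. Sf9 that swell by a quarter during infection sink about 60% faster, and Hi5 also settle under gentle shaking. Automation does not alter this.

1. Program 1,200 rpm at every position, and delete the slowdown after virus addition. Both draft speeds are too low, and the lower one arrives when suspension is becoming harder. Include growth, transfection and amplification, because uneven stocks carry their faults into expression.
2. Verify that each module's 3-mm specification means diameter. Acceleration is (2πN/60)² × d/2, with N in rpm and d in meters, giving 2.4 g at 1,200 rpm but only 1.1 g at 800. Matching this on a different orbit is just a starting point, since the flow changes.
3. Fit breathable seals, hold the chamber at 27 °C and about 70% relative humidity, and schedule no incubation beyond about four days. Evaporation gradually concentrates the medium.
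4. Repeat acceptance with Hi5 and visibly enlarged, infected Sf9 at production volumes. Inspect for sediment the moment a position stops, because a wait for the robot arm allows settling of its own. Sample near the surface, resuspend and sample again. A larger second count fails the test.
5. Make any speed series span the target, such as 1,000, 1,200 and 1,400 rpm. One that stops at 1,000 may offer only inadequate choices. Require clear well bottoms, preserved viability and dry seals.
6. Run flask controls for titer and yield, and investigate settling first when wells disagree. Use a fluorescent infection marker to locate weak wells, and consider a second amplification to level them.
7. Keep the validation records. The setting derives from one laboratory's practice, and its upper limit is unknown. Revalidate for square wells, another orbit or fills outside 0.5-1.0 mL.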